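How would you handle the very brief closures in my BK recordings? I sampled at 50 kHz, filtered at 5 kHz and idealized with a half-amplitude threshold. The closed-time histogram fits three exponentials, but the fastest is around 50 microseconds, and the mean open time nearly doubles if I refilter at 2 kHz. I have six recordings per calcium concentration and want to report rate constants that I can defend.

I'd keep the 5 kHz data and fit a mechanism with a missed-event correction. Your dead time is about 36 µs with a Gaussian or Bessel filter, so you miss roughly half of the 50 µs closures. At 2 kHz it is 90 µs and you miss over 80%, which merges openings and explains the longer open time.

1. Use stable, single-channel stretches, and check that the threshold is at least four to five baseline noise SDs away. Interpolate before detecting crossings.

2. Impose a fixed resolution of about 60 µs on both open and closed times.

3. Fit the event sequences by maximum likelihood, using HJCFIT for an exact correction or QuB's MIL for an approximate one. Fit across calcium concentrations together, as three exponentials only establish a minimum of three closed states.

4. Repeat at 80 and 100 µs resolution. The corrected rates should hold steady.

5. Simulate the model with your noise and filtering, idealize identically, and check that you recover the rates and the 2 kHz effect.

6. Get uncertainties by bootstrapping whole patches, and report the scheme, filter and resolution.

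If the fastest rate won't settle, call it poorly constrained and rely on open probability and burst durations. For new recordings, try 10 to 20 kHz filtering with sampling at 100 to 200 kHz, which BK's large currents often allow.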